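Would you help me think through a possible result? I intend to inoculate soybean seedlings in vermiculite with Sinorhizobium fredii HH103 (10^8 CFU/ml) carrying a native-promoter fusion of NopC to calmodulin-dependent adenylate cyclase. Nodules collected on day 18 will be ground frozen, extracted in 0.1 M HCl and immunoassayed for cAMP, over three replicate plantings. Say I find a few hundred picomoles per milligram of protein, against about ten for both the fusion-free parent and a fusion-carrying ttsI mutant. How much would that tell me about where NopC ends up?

The reporter needs calmodulin, which the plant supplies and the bacterium lacks, so substantial cAMP production indicates contact with host cytosol. Fusion released during grinding could in principle meet calmodulin in the extract, but freezing followed by 0.1 M HCl leaves little opportunity for catalysis, certainly too little to plausibly explain a rise of some thirtyfold.

Secretion might also have subsided by day 18. That would produce a false negative, however, and the strong signal shows that this harvest captures delivery, although it does not date it.

The ttsI control has a limitation: TtsI activates the nopC promoter as well as the secretion genes, so this mutant probably makes little fusion protein. It does not independently establish the export route. Still, fusion retained in bacteria should be nearly inactive, and the parent excludes ordinary nodule cAMP as the explanation.

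The result would be strong evidence that NopC is translocated into the cytosol of soybean nodule cells, most likely through the type 3 system. A structural secretion mutant shown to express the fusion would confirm that route. The assay would not reveal which cells receive NopC, what fraction is delivered, or whether it subsequently moves to the nucleus or a membrane, which would require imaging or fractionation.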